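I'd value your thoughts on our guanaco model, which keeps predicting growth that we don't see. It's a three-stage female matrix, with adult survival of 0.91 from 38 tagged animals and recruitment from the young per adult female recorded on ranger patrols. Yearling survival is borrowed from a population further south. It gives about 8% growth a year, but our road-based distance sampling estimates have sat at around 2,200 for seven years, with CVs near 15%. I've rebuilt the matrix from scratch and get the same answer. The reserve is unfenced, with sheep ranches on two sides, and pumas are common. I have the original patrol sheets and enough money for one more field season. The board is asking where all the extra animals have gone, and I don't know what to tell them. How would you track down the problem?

My bet is that most of those animals never reached adulthood. Patrol ratios taken before winter miss many deaths, and borrowed yearling survival may be optimistic with pumas around.

Split the patrol sheets by month and rerun using late-winter ratios. Check that you halved for daughters and included first-year survival, since rebuilding can repeat an assumption. Then try adult survival at 0.85, plausible with 38 animals, especially if missing ones were censored.

If growth persists, suspect emigration or killing on the ranches, then road counts missing an expansion. Spend the season tracking collared juveniles and yearlings to separate death from departure, adding off-road and ranch transects.

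Tell the board that numbers look roughly stable, and the 8% is a projection resting on unmeasured juvenile survival.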